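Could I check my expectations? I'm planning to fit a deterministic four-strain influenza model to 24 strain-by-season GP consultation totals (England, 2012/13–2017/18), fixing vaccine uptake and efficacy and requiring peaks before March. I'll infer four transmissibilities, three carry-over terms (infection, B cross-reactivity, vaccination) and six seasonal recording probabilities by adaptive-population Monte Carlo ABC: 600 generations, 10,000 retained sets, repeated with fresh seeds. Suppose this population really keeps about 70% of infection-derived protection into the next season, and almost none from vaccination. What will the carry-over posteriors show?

With thirteen parameters and 24 totals, the main concern is that transmissibility, immunity and recording could compensate for one another. However, each recording probability scales all four strains equally, leaving eighteen within-season ratios that it cannot alter. Each transmissibility is constant across years, whereas infection carry-over suppresses a strain specifically after its own large season. Retaining 70% of protection should produce a substantial history-dependent pattern that neither of the other terms can readily imitate. The peak constraint further excludes slow epidemics. Trade-offs should therefore widen the posterior without greatly displacing it.

Vaccine carry-over has a weaker signature because uptake changes little and many recipients are revaccinated. Still, the fixed efficacies vary by strain and season, so substantial carry-over would leave lagged dips. Their absence should count against large values.

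Provided the model reasonably describes this population, the infection posterior should concentrate near 70% retained protection, or 0.3 if parameterised as remaining susceptibility. The vaccination posterior should pile up near zero with an upper tail, its median slightly positive because of the boundary. The supposition does not determine B cross-reactivity, which will probably be less tightly estimated.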